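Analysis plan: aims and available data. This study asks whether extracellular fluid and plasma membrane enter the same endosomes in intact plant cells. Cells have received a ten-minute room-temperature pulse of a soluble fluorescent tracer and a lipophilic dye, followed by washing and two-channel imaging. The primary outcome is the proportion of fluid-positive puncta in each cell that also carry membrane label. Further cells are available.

Before interpreting this outcome, we will load prechilled cells with both tracers together for about 45 minutes on ice, wash them cold and rewarm them, matching chase times with warm-pulsed cells. Walls may delay one tracer, creating single-labelled endosomes that resemble sorting. Chilling suspends uptake while both arrive.

A mismatch that largely disappears will be reported as a probable staining or detection effect. Persistent mismatch will prompt longer loading until overlap plateaus, followed by detection checks. Because supporting evidence is limited, we will verify loading time and cold recovery in our species.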